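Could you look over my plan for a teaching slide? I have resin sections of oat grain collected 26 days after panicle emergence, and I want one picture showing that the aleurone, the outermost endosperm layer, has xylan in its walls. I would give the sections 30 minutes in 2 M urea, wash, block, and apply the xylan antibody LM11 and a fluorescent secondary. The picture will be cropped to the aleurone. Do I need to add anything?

Your plan will do as it stands. Extra pretreatment matters in oat of this age when you want to map xylan deeper in the endosperm. There, the three to four cell layers under the aleurone barely bind LM11, even after an enzyme treatment to remove arabinose side groups, and it takes NaOH to reveal their xylan. Your picture contains only the aleurone, which labels in urea-treated sections without enzyme or alkali. Wash the urea out thoroughly, label as you intended, and take the picture.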